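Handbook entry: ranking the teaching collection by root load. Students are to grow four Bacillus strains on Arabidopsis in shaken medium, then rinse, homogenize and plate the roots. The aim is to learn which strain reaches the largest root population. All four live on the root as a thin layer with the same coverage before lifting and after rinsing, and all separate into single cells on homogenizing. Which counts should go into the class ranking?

1. Rank directly on rinsed-root counts. These can mislead when a strain sheds a bulky biofilm during handling, as aggregating B. thuringiensis can, but these four keep their thin coverage and disperse fully.
2. Rinse every seedling gently and identically in fresh medium, so that free cells are removed evenly. Discard the liquid, since there is no substantial lost biofilm to recover.
3. Measure, homogenize and plate each root, and express CFU per millimeter to allow for root size.
4. Average the replicates and list the strains from highest to lowest.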